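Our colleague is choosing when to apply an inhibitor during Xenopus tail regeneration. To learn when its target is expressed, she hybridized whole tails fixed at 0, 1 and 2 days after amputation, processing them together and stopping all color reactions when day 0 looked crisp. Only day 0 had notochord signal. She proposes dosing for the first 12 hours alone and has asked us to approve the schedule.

Treating every sample alike and stopping on the brightest is customary, but it sets the assay by the tissue easiest to reach. A new cut exposes the notochord, whereas a day of healing seals it. Continuous expression could therefore produce her pattern, and she could end up withdrawing the drug while its target is still being made.

The schedule should wait for a repeat tuned to the healed stumps. She should digest these with proteinase K for 15 minutes, use 10-minute washes in PBS with 0.2% Tween, and allow roughly 24 hours in BM Purple with levamisole. A pilot on healed tails, beginning at 10 µg/mL enzyme and room temperature, should establish conditions that spare the blastema and its covering. Fresh cuts provide the positive control. Sense probes show when background requires an earlier stop, though they cannot expose failed entry.

If specific signal appears on days 1 and 2, dosing should cover those days. Paler staining would not justify tapering, because access may still differ. The recipe has only qualitative support, so any loss used to shorten treatment needs confirmation by hybridization on sections or a reporter.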